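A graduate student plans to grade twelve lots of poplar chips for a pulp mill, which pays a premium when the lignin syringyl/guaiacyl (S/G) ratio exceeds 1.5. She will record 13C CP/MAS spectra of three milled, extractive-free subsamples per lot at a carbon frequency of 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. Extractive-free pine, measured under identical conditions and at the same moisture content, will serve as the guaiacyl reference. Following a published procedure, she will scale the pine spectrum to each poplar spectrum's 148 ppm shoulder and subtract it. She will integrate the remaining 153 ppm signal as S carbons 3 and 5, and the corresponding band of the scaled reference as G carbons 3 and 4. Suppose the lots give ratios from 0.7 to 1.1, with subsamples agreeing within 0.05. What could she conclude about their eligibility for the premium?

Agreement within 0.05 shows that the subsampling and measurement are repeatable, but an error shared by every spectrum would leave that agreement intact. Since the premium depends on an absolute threshold, we need to know whether the two integrals really count S and G units.

Several possible errors look small. At a carbon frequency of 50 MHz, spinning at 7 kHz puts sidebands 140 ppm from their parent peaks, so the aromatic sidebands fall well outside this region. Cross polarization favours carbons near protons, but both integrals come from similar unprotonated aromatic carbons, two per ring, so much of that bias should cancel. Extraction removes most interfering phenolics, and matched moisture helps keep the line shapes comparable.

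The difficulty lies in the 148 ppm shoulder. Syringyl carbons 3 and 5 resonate near 153 ppm when the oxygen on carbon 4 is etherified. When it is a free phenol, they move to about 148 ppm, on top of the guaiacyl signal. Scaling pine to that shoulder therefore counts phenolic S units as G. They are lost from the numerator and added to the denominator, and the oversized pine spectrum also subtracts some real intensity at 153 ppm. All of these effects lower the ratio, and pine, having essentially no S units, cannot expose the mistake.

Consider an illustrative lignin with 65 S units and 35 G units, whose true ratio of about 1.9 earns the premium. If a fifth of its S units are phenolic, simple bookkeeping moves 13 units across, giving 52 over 48, or about 1.1. A qualifying lot would then land within her observed range. A reading of 0.7 is less likely to conceal a qualifying lot, but she has not measured the phenolic fraction, and it may differ between lots, so no single correction is safe.

She can report apparent ratios that very probably underestimate S/G, though results on this bias differ between laboratories, but she cannot conclude that the lots fail. Eligibility remains undecided until she measures them by a method that separates S from G regardless of etherification, such as whole cell wall HSQC, agreed with the mill.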